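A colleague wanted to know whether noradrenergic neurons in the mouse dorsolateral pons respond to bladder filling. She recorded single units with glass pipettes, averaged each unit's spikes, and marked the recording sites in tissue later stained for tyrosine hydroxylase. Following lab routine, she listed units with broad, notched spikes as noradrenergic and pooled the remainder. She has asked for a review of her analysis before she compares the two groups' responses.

Regroup the units by how late the trough falls relative to the first phase. Filter every spike at 0.3–3 kHz and turn the main peak upward. From one consistent onset, measure D2 to the baseline crossing after the peak and D3 to the following trough. Ordinary spikes should give D3/D2 near 1.5, and values above about 1.7 mark candidates.

The present list can be wrong in both directions. Noradrenergic cells may have no notch, while an ordinary spike can be broad simply because all its phases are slow. Division cancels that general slowness and leaves the disproportionate delay visible.

The cutoff rests on limited rat evidence, so she must recalibrate it for mice. With the bladder responses hidden, she should plot a histogram of the ratios and put the boundary in the gap, leaving the units unsplit if none appears. Only candidates recorded among tyrosine hydroxylase-positive neurons should be called putative noradrenergic, because other cells can share this shape. A definite identification would require juxtacellular labeling.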